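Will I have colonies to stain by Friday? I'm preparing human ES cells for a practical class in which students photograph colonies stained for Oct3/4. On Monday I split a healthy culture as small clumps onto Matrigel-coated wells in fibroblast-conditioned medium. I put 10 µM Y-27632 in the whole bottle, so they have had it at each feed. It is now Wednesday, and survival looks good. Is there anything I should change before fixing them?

Most people would simply keep feeding and fix once the colonies are large enough, and that is right for your plate.

Continuous Y-27632 can produce scattered cultures because blocking ROCK weakens the myosin II-dependent junctions between cells. At 10 µM in conditioned medium, however, that outcome is expected for dissociated cells seeded thinly on untreated polystyrene. Your wells have Matrigel, where colonies persist at this dose. Loosening them on that coating takes around 20 µM, so you have no reason to replate.

Feed daily and choose wells on Friday in which the colonies have not yet merged. Rinse with PBS, fix in 4% paraformaldehyde for about 15 minutes, then wash, permeabilize and block. Apply your Oct3/4 antibody and fluorescent secondary at their usual dilutions, and add a nuclear counterstain. Leave the primary antibody out of one well so the class can judge background. Students should look for groups of closely packed cells with Oct3/4 signal in their nuclei.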